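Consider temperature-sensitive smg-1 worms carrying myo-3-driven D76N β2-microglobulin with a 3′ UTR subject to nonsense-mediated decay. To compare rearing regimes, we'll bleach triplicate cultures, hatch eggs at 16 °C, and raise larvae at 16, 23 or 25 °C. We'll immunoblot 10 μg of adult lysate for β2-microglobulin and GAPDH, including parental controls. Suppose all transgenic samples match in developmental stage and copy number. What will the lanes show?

Let's start with the switch. The myo-3 promoter runs in muscle at all three temperatures. At 16 °C, SMG-1 works and the message is degraded, while warming disables that surveillance and lets it accumulate.

This system is familiar from reporters and amyloid-β, so what are we assuming when we swap in β2-microglobulin? We need the message to be recognised for decay, and that property comes from the 3′ UTR, which we have kept. We also need protein made from escaping messages to stay scarce. Could a folded protein persist well enough to build up in the cold? Some might, but to erase the contrast, slower turnover and longer development would have to offset a severalfold or greater loss of message. D76N is destabilised, and we have no particular reason to expect such compensation. With stage and copy number matched, the lanes should broadly follow message abundance.

We therefore expect a band near 12 kDa that is faint or undetectable at 16 °C, clear at 23 °C and probably strongest at 25 °C, although the warm lanes may be close. Parental lanes should lack it, and GAPDH should be similar throughout. A trace at 16 °C would be ordinary leakiness.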